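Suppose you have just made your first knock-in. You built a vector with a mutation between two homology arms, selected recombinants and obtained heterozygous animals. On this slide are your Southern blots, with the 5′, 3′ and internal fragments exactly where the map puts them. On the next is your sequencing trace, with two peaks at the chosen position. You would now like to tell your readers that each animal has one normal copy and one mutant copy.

Fragment sizes describe only the DNA between the cuts. Targeting can duplicate a much longer region, leaving a normal copy beside your mutant one, and every band will still fit. The other chromosome supplies a normal band and base anyway, so you notice nothing.

Take that chromosome away. Breed homozygotes, or cross to a null lacking the assayed region, then repeat the blot and sequencing. After true replacement, the normal sequence disappears. If it persists, suspect an extra copy. Until you have done this or measured dosage, claim only consistency with correct targeting.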